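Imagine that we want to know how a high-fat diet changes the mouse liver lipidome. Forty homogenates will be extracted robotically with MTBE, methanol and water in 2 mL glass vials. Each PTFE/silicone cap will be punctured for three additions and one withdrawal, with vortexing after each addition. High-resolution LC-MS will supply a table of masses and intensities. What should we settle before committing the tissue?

Spectra from extracts made this way contain intense polysiloxane peaks that come mainly from the silicone-backed septum. Polysiloxanes are built from a repeating unit, so members of the series lie 74.019 Da apart, which lets us recognize them.

Because the source is the backing, neither a PTFE face nor avoiding plasticware solves the problem. The route into the liquid is uncertain, but removing the silicone helps whichever route operates. Hence we choose plain PTFE discs and expect peaks over 100 times smaller.

A blunt needle occasionally cores such discs, so we pair them with a conical side-port needle. They cannot reseal, so we add labeled standards first and chill waiting vials to 4°C. Solvent volume cancels out of a lipid-to-standard ratio, which means we must measure evaporation separately, by weighing a pierced solvent vial across the longest wait.

Finally, a fair test must reproduce the exposure, so tissue-free vials under each closure get all four punctures and every vortex. If both show little siloxane, our caps stay. If both show plenty, we check solvents, other vials and the LC. If discs cut it sharply, the livers go under discs.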